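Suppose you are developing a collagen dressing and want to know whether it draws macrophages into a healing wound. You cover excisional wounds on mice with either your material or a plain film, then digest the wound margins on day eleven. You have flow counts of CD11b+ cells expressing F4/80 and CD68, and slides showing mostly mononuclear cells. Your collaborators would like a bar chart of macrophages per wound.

A chart drawn straight from those counts could credit your dressing with recruiting macrophages when it recruited something else. Inflamed mouse skin can hold Ly6G+ cells that look mononuclear and express F4/80 and CD68, yet probably have no monocyte ancestry. A Csf1r reporter lights them up too. Nor does waiting until day eleven exclude them, because they can gather after the monocytes do.

The essential move is to split the population before you name it. Stain for Ly6C and for Ly6G, using 1A8, since Gr-1 confuses the two. Take CD11b+ singlets without CD19, CD90 or NK1.1, and plot Ly6C against Ly6G. Now judge your macrophage markers within each subset against fluorescence-minus-one controls. The Ly6G-negative fraction is your upper limit, as it also holds eosinophils and dendritic cells. A CX3CR1 reporter helps with any subset still in doubt.

This behavior is known from infected skin, and its frequency in sterile wounds is uncertain. So check both dressings, early and late. If Ly6G+ cells are scarce, draw your chart as planned.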